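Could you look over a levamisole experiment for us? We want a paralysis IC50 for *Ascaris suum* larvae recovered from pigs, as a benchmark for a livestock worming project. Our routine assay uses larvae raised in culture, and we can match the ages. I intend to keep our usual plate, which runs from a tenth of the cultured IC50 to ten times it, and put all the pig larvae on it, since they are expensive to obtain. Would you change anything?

I would hold most of those larvae back until you know where they respond. With heartworm, about 10 µM levamisole paralyses half of cultured larvae, while mouse-reared larvae remain fully motile at 100 µM. A plate like yours would miss their curve altogether. Your *Ascaris* could show a large shift or none, so measure it on a small scale.

Take a few larvae from each source, matched for age, and run them together for six days. Give them vehicle alone or levamisole at 1, 10, 100 and roughly 300 times the cultured IC50. Inspect the medium and discard any concentration that does not stay dissolved. The high doses matter most, because they cover the region your usual plate never reaches.

Then find where half of the pig larvae stop moving and build the full series around that point. If no soluble dose gets there, give the result as an IC50 above the top usable concentration. For now, draft a plate reaching two to three logs above the cultured value, and let the pilot fix its final doses.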